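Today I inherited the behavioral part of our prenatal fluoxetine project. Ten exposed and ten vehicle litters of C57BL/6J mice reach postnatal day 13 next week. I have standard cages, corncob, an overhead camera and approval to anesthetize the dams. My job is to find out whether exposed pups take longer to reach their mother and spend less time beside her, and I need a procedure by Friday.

My instinct is to give every pup spotless bedding, but most could then freeze, even with their mother lying in the cage. An unfamiliar floor probably suppresses movement. Both groups would pile up at the time limit, hiding any effect, or a drug effect on fear could pass for altered attachment. The whole floor needs to smell of home.

That means collecting ahead. I will save enough soiled bedding from each litter's cage for all its trials, taking it from the same spot and at the same interval after cage change.

For each trial, I will blend 30 cc of it with 100 cc of clean corncob, which makes about 23% soiled by volume. I must spread it evenly, since a concentrated patch could compete with the dam.

She will always lie in the same position, and she and the waiting pups will be kept warm. Each pup starts alone at one end and is filmed from above for five minutes. Afterward I will empty, clean and dry the cage, then lay more of that litter's blend. Plain corncob or another family's blend will not do.

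I know of no comparison of ratios, so I will pilot with untreated pups from several litters and confirm that most reach the dam. If they freeze, I will revisit the bedding first. If they walk but arrive late, I will extend the trial, remembering that their siblings then wait longer. Then I will lock the settings for both groups.

I will draw zones along her belly and back and score entry into either, latency, total time in both, and mean distance to the nearer one. Immobility gets its own column. Pups that never arrive stay in as censored observations, because they might have arrived later. Siblings vary, so I will test several per litter and include litter in the model.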